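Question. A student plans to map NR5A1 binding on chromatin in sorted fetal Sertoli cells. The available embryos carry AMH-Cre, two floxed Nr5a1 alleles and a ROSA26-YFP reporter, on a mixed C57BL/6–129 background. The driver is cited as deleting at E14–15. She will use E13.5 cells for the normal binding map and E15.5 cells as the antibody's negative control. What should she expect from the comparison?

Model answer. The design treats a reported time of deletion as a boundary, with everything earlier intact. Evidence of deletion supports only the other half of that claim, that it has happened by then. Early stages may never have been tested, and RNA and protein made beforehand linger after the DNA is cut, so detection tends to trail the event.

Her supposedly normal sample may therefore be a second knockout. Both maps would then show little specific binding, and she might reject a sound antibody or conclude that NR5A1 occupies few sites in fetal Sertoli cells.

That is a real prospect, because AMH-Cre can recombine the reporter in essentially all Sertoli cells by E12.5, with NR5A1 lost a day afterwards. As other laboratories' results are mixed, she should stain her own embryos for YFP and NR5A1 at E12.5 and E13.5, using neighboring Leydig cells to show that the NR5A1 stain works. YFP-positive cells that retain protein at E12.5 would fit the expected lag. Any statement about onset also needs an earlier stage, starting with PCR-sexed E11.5 embryos. For the normal binding map, she should use age-matched embryos with Cre, the reporter and wild-type Nr5a1 alleles.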